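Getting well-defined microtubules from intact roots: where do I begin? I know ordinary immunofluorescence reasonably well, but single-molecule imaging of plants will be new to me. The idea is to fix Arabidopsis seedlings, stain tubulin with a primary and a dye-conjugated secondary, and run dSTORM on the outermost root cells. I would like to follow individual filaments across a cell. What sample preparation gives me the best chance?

Most people would borrow an animal-cell recipe with 1-10 µg/mL of conjugate, then add more if the picture looked poor. In whole Arabidopsis roots that is the wrong direction, because too much fluorescent secondary drives background up and localization precision down. Those doses can even give a reconstruction with no distinct microtubules, an observation from working at the bench and not from a controlled comparison. Why it fails so completely is unsettled. Blinks may overlap, or stray antibody may lodge in the tissue, but diluting helps either way.

Hold the primary at 1.0 µg/mL and bring the secondary down to about 0.04 µg/mL, which should give an estimated resolution of around 40 nm. Don't keep diluting indefinitely, as experience is that filaments become incomplete. Illuminating just below the critical angle cuts background too, although it won't rescue standard labeling alone.

Not every lab gets the same result, so split your first batch among 0.04 µg/mL, 0.1 µg/mL and your normal secondary concentration. Expect the low end to look sharpest, and keep the one with the best precision and continuous filaments.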